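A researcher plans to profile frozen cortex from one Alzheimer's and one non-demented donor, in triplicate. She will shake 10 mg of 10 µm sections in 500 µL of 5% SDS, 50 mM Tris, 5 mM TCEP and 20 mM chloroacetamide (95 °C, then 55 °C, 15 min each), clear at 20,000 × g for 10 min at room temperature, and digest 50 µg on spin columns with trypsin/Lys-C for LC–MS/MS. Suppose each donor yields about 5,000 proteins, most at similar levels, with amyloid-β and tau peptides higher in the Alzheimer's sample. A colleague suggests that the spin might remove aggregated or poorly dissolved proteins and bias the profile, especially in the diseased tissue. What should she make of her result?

The colleague's concern turns on how much protein remains undissolved at the spin. Ten milligrams of cortex contains roughly 1 mg of protein, while the buffer supplies 25 mg of SDS, a large excess over the roughly 1.4 mg needed to coat it. Thin sections, reduction and heating to 95 °C should dissolve the great majority of proteins, including membrane and cytoskeletal ones. Spinning at room temperature keeps the SDS in solution. To distort the overall profile, the pellet would have to retain substantial fractions of many proteins preferentially in one donor, which is unlikely under these conditions.

Dense plaque cores and some tangle material are real exceptions, since they can resist hot SDS and sediment. They involve a small part of the proteome, however, and their loss would reduce amyloid-β and tau mainly in the Alzheimer's sample. It would therefore understate the observed increases and could not plausibly create them. Similar depth and mostly similar abundances also fit comparable bulk extraction, although they do not prove complete recovery of aggregates.

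She should accept the result as a sound profile of SDS-extractable cortical protein, broadly similar between these two donors, with more amyloid-β and tau in the Alzheimer's donor. The fold changes for those two should not be presented as total aggregate burden. Formic acid extraction of the pellet would be useful if that burden became the question, but the present comparison needs no change of protocol.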